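Agar well diffusion is meant to reveal antibiotics by the clear zones that they make in a bacterial lawn. Yet a greasy peptide can clear a zone at a modest dose and none at a large one. The reason is unknown, and a simple solubility limit would only give a plateau.

Dye displacement measures how soap-like compounds bind bacterial surface lipids: freed dye glows. With more compound, the glow can peak and decline, probably because mixed clusters trap and dim the dye. Both assays can reverse direction when overloaded with a greasy substance.

**Exercise**

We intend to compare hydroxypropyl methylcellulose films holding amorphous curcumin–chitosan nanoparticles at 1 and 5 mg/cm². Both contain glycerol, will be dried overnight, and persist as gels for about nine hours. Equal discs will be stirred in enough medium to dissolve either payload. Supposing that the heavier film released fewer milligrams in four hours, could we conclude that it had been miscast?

**Solution**

No. That inference assumes that extra poorly soluble material can at worst add nothing, whereas a response to such material can actually fall. The heavy film corresponds to the overloaded well, and its low release to the missing zone or dimmed glow. The pattern is shared, though the mechanism needn't be. Here, dissolved curcumin probably builds up in the gel and precipitates. Blaming the casting would lead to repeated batches with the same fault.

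A correctly made film of this kind can drop from roughly 60% release to a few percent, which is a loss in absolute mass. Assay unused discs to confirm the payload, then assay spent ones and examine them by X-ray diffraction. Retained drug would account for the shortfall, and new crystals would support precipitation. To keep 5 mg/cm², move to a faster-disintegrating matrix such as hydroxypropyl starch. Exchanging glycerol for propylene glycol leaves the problem in place.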